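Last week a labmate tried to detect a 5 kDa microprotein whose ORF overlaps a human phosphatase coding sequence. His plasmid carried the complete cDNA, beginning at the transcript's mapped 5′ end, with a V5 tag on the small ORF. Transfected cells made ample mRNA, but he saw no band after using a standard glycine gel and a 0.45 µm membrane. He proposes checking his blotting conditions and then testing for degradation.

His plan is sound. A blank blot can be a cloning artifact when an internal ORF keeps only its Kozak context, because ribosomes may miss a start deprived of its native upstream sequence. His insert begins at the mapped 5′ end, so that sequence is already there, and ordinary troubleshooting should go ahead.

Detection comes first, since a protein this small can run with the dye front or pass through the membrane. He should switch to a Tricine gel and a 0.2 µm membrane, shorten the transfer, and load a V5-tagged control of similar size alongside an empty-vector sample.

Once the control is visible, he can treat transfected cells with a proteasome inhibitor or vehicle for a few hours and compare equal loadings. A band that strengthens with treatment would suggest turnover, and its loss after mutation of the small ORF's start codon would confirm its identity. If the lanes stay empty, he should report the protein as undetected under these conditions, since weak translation of the natural message remains possible.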